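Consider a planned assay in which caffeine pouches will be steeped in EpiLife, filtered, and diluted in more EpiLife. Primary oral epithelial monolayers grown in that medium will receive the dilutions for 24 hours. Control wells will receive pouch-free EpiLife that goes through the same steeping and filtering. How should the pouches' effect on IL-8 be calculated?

Write treated IL-8 as T = B + V + P, where B is release in handled medium, V is the change from any additional vehicle, and P is the further change from the pouch. The control gives C = B, so T − C = V + P.

V matters when these cultures receive 5–20% protein-free artificial saliva, which alone multiplies IL-8 by up to about 15 without reducing viability. Here the solvent is the cells' own medium, so V = 0 and P = T − C. Subtract the planned control at each dose, or report T/C as the fold change.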